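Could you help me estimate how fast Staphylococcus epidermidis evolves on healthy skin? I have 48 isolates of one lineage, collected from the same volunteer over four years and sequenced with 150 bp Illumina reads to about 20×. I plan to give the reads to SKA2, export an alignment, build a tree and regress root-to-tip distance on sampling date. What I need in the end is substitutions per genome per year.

First set SKA2's minimum k-mer count from your own reads, because your rate depends on how many substitutions reach the alignment. The default demands five good copies of each k-mer. At 20×, real k-mers often fall short, and an alignment requiring sites in most isolates can lose over half its SNPs. Your clock would look too slow.

Run `ska cov` at your chosen k on several isolates, including the shallowest. Inspect the fitted histogram and suggested cutoff. At this depth, the trough between the error and genomic peaks is a more sensitive choice, probably 3. Rerun `ska build` from the reads with that `--min-count`.

Compare totals from `ska nk` with genome size. Too few suggests dropout, and too many suggests errors or contamination. Check missing sites per pair, then fit your regression at neighbouring thresholds. If the slope remains unstable, sequence deeper or cross-check by mapping.

Don't rescale a default rate, since your actual loss is unknown. Report depth and threshold, and allow for roughly a tenth of SNPs still being missed.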